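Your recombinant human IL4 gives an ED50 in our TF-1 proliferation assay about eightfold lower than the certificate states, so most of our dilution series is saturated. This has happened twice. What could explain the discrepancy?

An eightfold lower ED50 means the IL4 looks more potent in your assay, and the likeliest reason is a difference in cells or assay conditions. A concentration error is also worth excluding, especially if both runs used the same stock.

1. Your TF-1 assay may be more sensitive. Sublines drift, and serum, starvation, incubation time and readout all shift the ED50. Low cell density can also lower it because less cytokine is consumed. Compare your protocol with the certificate's method, and try an early passage if your cells have been in culture for months.

2. The stock may be stronger than you think. Eightfold is close to a tenfold dilution slip, so check the vial size, reconstitution volume, intermediate dilutions and final concentration in the well. Change tips at every dilution step, since carryover inflates the lowest doses.

3. The fit may be unreliable. With most points saturated, the midpoint is poorly defined, so the true difference may not be eightfold. Check that cells without IL4 give a low signal, as residual GM-CSF can raise the baseline. Three washes before plating help.

4. The vial content or certificate value may be wrong. This is less likely, but first confirm that the certificate matches your lot, and whether it gives a measured value or only an upper specification limit, which a good lot can easily beat.

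For the next run, use twelve threefold dilutions starting at 10 ng/mL, in triplicate, with wells lacking cytokine. Dilute in medium containing serum or 0.1% BSA. Compare your current stock with a freshly reconstituted vial and, ideally, a previous lot or the WHO IL4 standard.

If everything shifts together, it is your assay's sensitivity, and you can simply set working doses from your own curve. If only the old stock shifts, replace it. If both preparations differ markedly from the reference, send technical support the lot number, protocol and raw curves and request a lot investigation.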